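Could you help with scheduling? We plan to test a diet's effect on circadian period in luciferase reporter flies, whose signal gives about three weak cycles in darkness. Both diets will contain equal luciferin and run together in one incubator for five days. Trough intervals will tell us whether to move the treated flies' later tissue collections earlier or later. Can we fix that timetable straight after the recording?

Temperature differences between runs would be the obvious concern, but your groups run together. The timetable does, though, hang on one indicator among several, and scatter among replicates can't reveal how much that selection matters. In NMR, two protons on one molecule can inexplicably give conflicting binding rankings, which nobody following just one would notice.

Following only troughs could similarly send your collections the wrong way. In weakly rhythmic cultured cells, period estimators can produce significant effects with opposite signs, probably through changes in waveform. I can only suspect this in flies.

Allow time to check before booking. Over hours 24 to 96, compare diets separately by damped cosine fit, peaks, troughs, rising crossings and falling crossings, with Bonferroni correction. Shift the collections if the directions agree. If significant results clash, treat the change as unresolved and try a second clock reporter first.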